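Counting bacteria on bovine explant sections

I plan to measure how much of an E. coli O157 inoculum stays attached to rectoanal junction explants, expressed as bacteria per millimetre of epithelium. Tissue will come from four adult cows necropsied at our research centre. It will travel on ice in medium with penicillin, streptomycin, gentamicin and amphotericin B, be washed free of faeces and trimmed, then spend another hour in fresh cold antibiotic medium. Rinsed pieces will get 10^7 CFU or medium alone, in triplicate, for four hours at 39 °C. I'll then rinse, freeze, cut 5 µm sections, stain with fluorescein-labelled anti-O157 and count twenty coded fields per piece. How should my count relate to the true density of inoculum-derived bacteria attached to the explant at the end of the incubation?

Counting by antibody relies on the antigen belonging only to your inoculum. That is assured on cultured cells, but the rectoanal junction is where cattle naturally carry O157, and antibiotics won't remove the antigen from dead residents. To matter, though, residents would have to rival the attachment from 10^7 CFU on a small piece of tissue. Most adult cows carry little or none, and washing reduces that further. Your medium-only pieces would reveal an unusual heavy carrier or appreciable cross-contamination.

Tissue also retains antibiotics more readily than a monolayer does, so carryover could reduce growth and attachment. Rinse thoroughly and incubate without antibiotics. Any remaining effect would change how many bacteria attach, but the stain would still report those present, alive or dead.

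Your count should therefore track the true attached density reasonably well, with medium-only pieces at or near zero. Count bacterial shapes on the epithelial surface, allowing for some undercounting in tight clusters, and check each cow against its own controls. Report the result as bacteria per millimetre of epithelium in a 5 µm section, which includes any attached progeny of the inoculum.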